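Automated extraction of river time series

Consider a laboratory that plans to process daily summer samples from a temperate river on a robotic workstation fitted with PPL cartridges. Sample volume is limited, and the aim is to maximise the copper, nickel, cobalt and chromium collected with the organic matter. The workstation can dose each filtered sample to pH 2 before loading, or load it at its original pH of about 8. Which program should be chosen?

Choose the program that doses to pH 2. Omitting acid seems gentler on metal complexes, but it forfeits about half the obtainable copper and nickel, three quarters of the cobalt and nearly all the chromium. Acid also raises carbon recovery about fourfold, and improved ligand retention probably contributes to the metal gain.

Set the workstation to acidify 0.7 µm filtrate with trace-metal-grade HCl, deliver 500 mL to a 200 mg cartridge and elute with about 1 mL of methanol. Even then, the extract holds only around a tenth or less of the total copper and cobalt.

Before starting the series, run one representative water in replicate under both programs and compare each element. This matters especially for humic, polluted or carbon-poor rivers, where the advantage cannot be assumed. Send blanks through the entire fluid path at each pH, since chromium blanks may be considerable.

A larger yield does not demonstrate that the original complexes remain intact. Reserve the undosed program for work on acid-labile complexes or the ambient-pH fraction. For this series, use acid dosing and record the results as PPL-extractable metal at pH 2.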